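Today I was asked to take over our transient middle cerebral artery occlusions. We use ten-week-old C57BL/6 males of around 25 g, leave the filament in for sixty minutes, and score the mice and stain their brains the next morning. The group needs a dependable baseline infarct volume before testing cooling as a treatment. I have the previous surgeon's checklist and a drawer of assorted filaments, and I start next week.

I am crossing out the checklist's common carotid ligature. Many of our mice will need that vessel to perfuse the posterior cerebral artery, and even an hour's closure could add a posterior infarct, enlarging their lesions about twofold.

With the carotid open, I will thread the filament through the external carotid stump and suppress collateral flow by tying the pterygopalatine artery until reperfusion. Only filaments coated for about 1.5 mm will do, as long tips can shut off the posterior artery themselves.

Other groups have had mixed success, so I will search my first brains for hippocampal and thalamic infarcts.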